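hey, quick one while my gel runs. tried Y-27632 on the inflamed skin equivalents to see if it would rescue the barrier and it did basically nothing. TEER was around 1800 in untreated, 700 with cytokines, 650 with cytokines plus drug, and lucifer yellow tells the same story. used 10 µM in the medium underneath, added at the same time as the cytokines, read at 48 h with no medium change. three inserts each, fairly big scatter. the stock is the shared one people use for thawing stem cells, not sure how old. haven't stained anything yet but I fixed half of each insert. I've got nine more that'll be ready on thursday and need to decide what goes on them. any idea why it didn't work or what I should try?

My best bet is that there's no excess contractility to block. Psoriasis-like cytokines raise phospho-MLC in monolayers but can lower it in stratified epidermis, though that's not certain for your mix. Over 48 hours, cytokines can also reduce claudin-1 and disrupt differentiation, which relaxing myosin won't reverse, and Y-27632 can impair junctions and differentiation itself. The other possibility is too little inhibition, though the compound is fairly stable and the stock is probably fine if thawed stem cells are surviving. With three scattered inserts, 650 and 700 are indistinguishable, and you could have missed a modest rescue.

Before Thursday, stain the fixed halves for phospho-MLC (ideally Thr18/Ser19), E-cadherin and claudin-1. If cytokines alone weakened or fragmented the suprabasal phospho-MLC outlines, or the signal never rose, more Y-27632 is unlikely to help. If they raised it and the drug lowered it, the drug worked but wasn't enough. If it stayed high, suspect dosing or MLCK. You can also put 10 µM on spare cultured cells, where stress fibers should vanish within an hour.

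For the nine, I'd run three each of vehicle, cytokines, and cytokines plus drug, added two hours ahead, with all media replaced at 24 hours. Balance groups by starting TEER and read at 6, 24 and 48 hours against each insert's baseline, letting temperature settle first.

If phospho-MLC fell or never rose, try the ROCK2 inhibitor KD025 at 20 µM. It can protect junctions with little change in phospho-MLC, though it may act off target and may not restore TEER. Use fresh Y-27632 at 20 µM only if phospho-MLC rose and stayed high. Otherwise, use that third group for Y-27632 alone to check for harm, or for 1 µM tofacitinib if your cytokines signal through JAKs.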